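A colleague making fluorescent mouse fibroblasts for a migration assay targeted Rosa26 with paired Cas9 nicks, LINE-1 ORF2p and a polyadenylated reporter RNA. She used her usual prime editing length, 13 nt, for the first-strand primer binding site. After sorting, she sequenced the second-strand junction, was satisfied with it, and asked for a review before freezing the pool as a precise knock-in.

The unsequenced junction is the vulnerable one. ORF2p favors poly(A) and extends imperfectly paired primers, apparently starting first strands on the tail. Only about half may be clean, despite fluorescence and a near-perfect second junction. She should rebuild with both binding sites around 30 nt, which may give roughly 80% clean first-strand junctions at similar efficiency. Sites of 50 nt can reduce insertion. These expectations come from limited human cell evidence, so she should measure each junction independently in replicate fibroblast pools, dividing indel-free reads by all quality-passing reads.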